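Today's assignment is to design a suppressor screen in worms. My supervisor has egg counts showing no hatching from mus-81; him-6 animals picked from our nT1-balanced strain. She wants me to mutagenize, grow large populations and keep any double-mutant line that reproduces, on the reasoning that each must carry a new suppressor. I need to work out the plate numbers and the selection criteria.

This selection only works if the unsuppressed double cannot reproduce, and our zero may reflect the parents' balancer. The same genotype derived through hT2 gives around 15–20% viable progeny and can propagate, so I could collect false suppressors. Before ordering plates, I will build mus-81/hT2; him-6, count hatching from first-generation non-green mothers, and try growing them unbalanced, with genotyping. Since the discrepancy is unexplained and might involve background, I will check another allele too. If the line persists, I must screen for hatching clearly above that baseline.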